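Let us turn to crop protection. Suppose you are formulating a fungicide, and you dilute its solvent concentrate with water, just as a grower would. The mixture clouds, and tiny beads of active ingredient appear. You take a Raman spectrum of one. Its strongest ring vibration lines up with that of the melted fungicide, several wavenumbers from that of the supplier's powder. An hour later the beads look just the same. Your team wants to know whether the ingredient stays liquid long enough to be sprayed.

A quick yes could pass off a suspension of crystals as an emulsion. You have evidence against the supplier's crystal form only. A different packing may share the melt's band, and it can grow within a bead without disturbing the outline.

So ask separately whether there is a lattice. Throughout the hour, take wet samples from the surface, the bulk and the sediment, and immediately rotate each between crossed polarizers. Liquid interiors stay dark, while most crystals light up, although very small ones can escape notice. Second harmonic imaging is another option, provided the crystals lack a centre of symmetry.

Next, lay the entire spectrum over the melt's, including the C–H stretches, and look for shoulders or displaced peaks. Take anything suspicious to X-ray diffraction, bearing in mind that drying may alter it, and repeat the dilution.

We have little evidence on how commonly crystals hide this way, which is why you check your own beads. They earn the label amorphous when the full spectrum agrees and the search for order finds nothing.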